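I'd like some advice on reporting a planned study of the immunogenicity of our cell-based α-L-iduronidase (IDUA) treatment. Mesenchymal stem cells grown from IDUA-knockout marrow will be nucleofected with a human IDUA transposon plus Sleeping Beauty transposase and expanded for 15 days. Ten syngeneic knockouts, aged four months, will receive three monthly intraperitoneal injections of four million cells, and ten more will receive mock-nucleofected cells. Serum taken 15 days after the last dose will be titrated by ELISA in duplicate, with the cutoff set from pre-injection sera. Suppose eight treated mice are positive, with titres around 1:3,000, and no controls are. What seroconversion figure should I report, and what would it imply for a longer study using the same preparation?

Knockout mice lack IDUA, so they can treat the human enzyme as foreign, and repeated doses provide both priming and boosting. Negative mock controls tie the antibodies to IDUA expression, and titres around 1:3,000 are well beyond a borderline signal.

Could enzyme-deficient MSCs be less immunosuppressive than normal ones? That would matter for a claim about MSCs in general, but you are measuring the immunogenicity of this preparation, and the longer study will use the same one. The cell source therefore changes neither the figure nor the forecast.

Report 80% seroconversion (8/10; exact 95% confidence interval about 44–97%) at 15 days after the third dose, against 0/10 in controls, together with the titres and cutoff. In a longer study, expect most mice to develop anti-IDUA antibodies, probably sustained or boosted by further doses. These could reduce enzyme delivery, although a binding ELISA does not establish neutralisation, so plan to follow titres alongside enzyme activity and inhibition of cellular uptake.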